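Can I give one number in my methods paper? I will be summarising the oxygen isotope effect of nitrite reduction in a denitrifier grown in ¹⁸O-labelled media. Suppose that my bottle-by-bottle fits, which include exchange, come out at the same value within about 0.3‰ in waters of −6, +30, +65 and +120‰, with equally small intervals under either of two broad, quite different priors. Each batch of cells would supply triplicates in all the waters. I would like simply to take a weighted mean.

A real isotope effect stays the same whatever the δ¹⁸O of the water, so estimates from different waters ought to coincide. Sometimes they do not. In dense Scalindua anammox cultures, fitted oxygen effects move by several per mil over a span like yours, and averaging straight away would conceal that.

The results you describe would already answer this concern. Your separate estimates agree over more than 120‰, and their intervals are narrow enough that a drift of that size would be obvious. They also stay put when the priors change, so the agreement comes from the measurements. Whatever causes the Scalindua drift, there would be no comparable trend here for a mean to hide.

Go ahead with your weighted mean. Give each estimate a weight w = 1/SE² and calculate Σ(w × estimate)/Σw. Allow for shared batches and shared calibration in its uncertainty, as you normally would. Show the individual values against water δ¹⁸O in a small figure, and report the pooled number as your result.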